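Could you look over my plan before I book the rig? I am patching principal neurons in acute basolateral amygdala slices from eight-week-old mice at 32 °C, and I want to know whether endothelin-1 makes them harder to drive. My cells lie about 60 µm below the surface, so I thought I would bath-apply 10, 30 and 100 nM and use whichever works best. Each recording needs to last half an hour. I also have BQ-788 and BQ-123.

Move your whole series down to 50, 100 and 200 pM. Endothelin-1 contracts the vessels that survive in slices, and by 1 nM recordings become unstable and action potentials disappear. Your "best" dose could simply be the most disruptive. Neither vehicle nor antagonist rescue would reveal this, since vehicle leaves vessels alone and antagonists protect them too.

Serially dilute to 100 nM, then add 25, 50 or 100 µL per 50 mL of bath. Use one slice per dose, imaging a nearby large vessel before and during delivery. Step down if anything narrows or moves. Take the highest dose with unchanged vessels and series resistance within 15% of baseline for 30 minutes. It will probably be 200 pM, though that figure has slim support and needs your check.

Measure spike frequency and threshold current with 500 ms pulses spanning 0–500 pA against time-matched vehicle. Expect only a partial reduction in firing. Keep that dose when testing BQ-788 at 2 nM and BQ-123 at 1 nM, and run each alone, because ETB blockade can itself increase firing.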